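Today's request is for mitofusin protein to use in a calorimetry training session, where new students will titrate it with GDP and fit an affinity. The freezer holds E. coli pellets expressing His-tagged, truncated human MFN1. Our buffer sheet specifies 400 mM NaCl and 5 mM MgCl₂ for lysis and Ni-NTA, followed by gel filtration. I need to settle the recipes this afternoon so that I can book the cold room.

Purifying with magnesium and moderate salt has a drawback when the protein is MFN2: it releases GDP slowly and comes through mostly as dimers containing host nucleotide. That is what calls for magnesium-free buffers, with 1 M NaCl through the nickel step and 800 mM during dialysis.

These pellets contain MFN1, however, which lets go of GDP much faster and needs no such stripping. I will make the buffers as written, purify as usual, and dissolve the students' GDP in the final protein buffer so that cell and syringe match.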